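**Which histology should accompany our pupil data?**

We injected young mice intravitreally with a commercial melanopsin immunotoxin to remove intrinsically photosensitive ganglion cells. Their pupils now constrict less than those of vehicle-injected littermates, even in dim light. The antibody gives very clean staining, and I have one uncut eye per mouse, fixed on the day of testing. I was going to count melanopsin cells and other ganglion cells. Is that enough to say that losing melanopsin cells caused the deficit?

**Best answer**

No, because you would be examining one layer after exposing all of them. Clean staining tells you where an antibody binds in fixed tissue. Which cells die depends on what they internalize while alive and how well they tolerate it. A starburst-directed conjugate, for instance, can remove most horizontal cells while leaving most ganglion cells and normal-looking photoreceptors. That evidence is narrow and may not extend to your reagent, but you can check with the eyes you have.

Start by sectioning them vertically, so that each slide shows every layer. Fixing at the testing age was right. Compare fields at equal distances from the optic disc.

Use one series for melanopsin, sampling generously because those cells are sparse. Give the next to calbindin, which labels mouse horizontal cells along with some inner retinal neurons. This is the addition that matters most. Verify the pattern in your vehicle eyes, since markers differ among species: calretinin reveals horizontal cells in ferrets but is unsuitable for that job in mice. Use a third series for Brn3a to count conventional ganglion cells, and measure thickness with DAPI.

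Next, sort labeled cells by location and morphology. Horizontal cells sit where the inner nuclear layer meets the outer plexiform layer, and they need their own tally, or other labeled cells will dilute any change.

Average cells per millimeter within each mouse, and treat mice as your replicates. For every class, work out loss = 1 − (treated density / control density), then compare it with the melanopsin cell loss. With only a few mice, losing a quarter of a population can miss significance, so look at the estimate and its uncertainty. Repeat any surprising result with another marker to distinguish death from reduced expression.

Finally, if a second class is substantially depleted, or you never count horizontal cells, write that the treatment impaired constriction and that the target's share is unresolved. You would need a separate, more selective manipulation to assign it.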